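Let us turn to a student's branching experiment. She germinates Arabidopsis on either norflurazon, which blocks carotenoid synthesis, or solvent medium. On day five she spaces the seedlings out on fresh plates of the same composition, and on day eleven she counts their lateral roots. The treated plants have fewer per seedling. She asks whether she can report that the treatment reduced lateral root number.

Notice that the fresh plates had the same composition, so exposure began at germination. Had she moved untreated seedlings onto the inhibitor, we would expect extra laterals on the older root and fewer on subsequent growth, and we would follow those regions separately because a total can conceal the increase. Here, however, moving the plants started no new treatment. The entire root developed under one condition. She can compare whole-root counts across replicate plates, give root lengths alongside them, and report that continuous treatment reduced lateral root number.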